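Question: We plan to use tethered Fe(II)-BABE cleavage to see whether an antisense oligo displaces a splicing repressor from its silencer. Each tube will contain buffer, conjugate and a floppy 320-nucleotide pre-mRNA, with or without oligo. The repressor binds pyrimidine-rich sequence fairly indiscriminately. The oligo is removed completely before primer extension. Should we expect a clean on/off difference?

Best answer: Most people would ask whether the oligo stalls reverse transcriptase, but yours is gone by then. What catches my eye is an unfussy protein surrounded by unclaimed sequence. Such proteins bind at many secondary positions, and closing one site leaves the others open. Your repressor may cut all along the transcript in both tubes, so successful displacement could look like a marginal change and a good oligo be rejected.

Oddly, a little nuclear extract can improve this kind of experiment, scavengers and all, probably because its own RNA binders fill the secondary positions. It isn't established across systems, so pilot it without oligo first.

Compare your current mixture with one containing 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. Titrate conjugate around 0.9–1.2 µM for 0.1 µM RNA. Look for silencer cuts reproducibly at least twice those of a matched, mock-conjugated cysteine-free control, then test the oligo in the clearer condition.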